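# A drug can make an integrated repair reporter fluoresce without the nuclease

Integrated DNA repair reporters are meant to light up when a cell repairs a break made by an introduced nuclease, such as I-SceI. A test drug alone can also make the reporter cells fluoresce. In U251 glioblastoma cells carrying EJ2-GFP, a reporter of microhomology-mediated end joining (MMEJ), the BET bromodomain inhibitor birabresib produces robust GFP fluorescence at 72 hours without I-SceI. With I-SceI, the drug does not lower the signal, although it strongly lowers the MMEJ signal from pre-cut plasmids.

The usual comparison of drug with vehicle, both with nuclease, would suggest that the drug spares MMEJ. But added background can offset a real decrease in repair, so this comparison cannot tell you whether the pathway is inhibited. Repeating the experiment or normalizing for transfection does not remove that background. Neither a vehicle-only background control nor a known inhibitor reveals it, because neither contains your drug.

One possible cause is that drug-induced collisions between transcription and replication break the integrated reporter. The drug might instead raise autofluorescence or leaky reporter expression without any break.

The same check works in either case. For each drug and reporter line, compare the percentage of GFP-positive cells in drug and vehicle without nuclease, side by side at your assay's dose and duration. A rise that is sizable relative to your usual nuclease-induced signal means that the readout is confounded.

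A workable alternative is then to measure repair with pre-cut, non-replicating reporter plasmids. Pretreating for 2 hours, transfecting, and reading by flow cytometry 24 hours later works in U251 and SF295 cells. To account for drug effects on transfection and expression, normalize to a transfection marker and to plasmids encoding the wild-type fluorescent proteins, transfected in parallel under each treatment. Plasmids lack native chromosomal context, and it isn't established that they are immune to drug-induced background. Whether birabresib inhibits chromosomal MMEJ remains unresolved.

The artifact isn't established beyond birabresib in U251 EJ2-GFP cells. Several inhibitors of other targets give no such robust background in that line, and the integrated homologous recombination reporter DR-GFP still detects inhibition by birabresib. The usual comparison is fine when a drug leaves background unchanged, but do not assume that of an untested drug. By default, include a no-nuclease sample for every drug and reporter, and read it before concluding that a drug spares a pathway.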